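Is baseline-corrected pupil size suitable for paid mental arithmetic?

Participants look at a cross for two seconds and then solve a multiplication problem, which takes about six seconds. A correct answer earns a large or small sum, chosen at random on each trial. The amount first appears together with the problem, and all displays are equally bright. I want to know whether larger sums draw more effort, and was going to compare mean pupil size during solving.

Yes, go ahead. Mean size can miss effort when an advance cue prompts a last-moment build-up before a target, which the lagging pupil has not yet fully expressed. That calls for measuring dilation rate. Here, people learn the amount only with the problem, so they cannot prepare differently for it, and six seconds of solving lets size differences develop.

Average the cleaned signal over a preset interval, such as one to five seconds after problem onset. Subtract the mean of the final 500 ms of fixation, then compare amounts within participants.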